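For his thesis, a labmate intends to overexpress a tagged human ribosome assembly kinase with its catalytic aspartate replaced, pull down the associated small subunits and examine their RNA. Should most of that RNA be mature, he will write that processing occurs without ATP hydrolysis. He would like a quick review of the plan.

Nothing here shows that the substitution prevents a first ATP cleavage. RIOK1 D324A also collects matured subunits, most likely by splitting ATP and keeping the products, although sluggish chemistry or changed subunit contacts remain possible.

He should run single-turnover time courses with alpha-labelled ATP on wild type, mutant and a non-binding control, with and without particles, denaturing samples to include the bound ADP that ordinary assays miss. If mutant ADP exceeds the control, he should try buffer, ATP and non-hydrolysable AMP-PNP on stalled particles. Meanwhile, the hydrolysis claim should come out.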